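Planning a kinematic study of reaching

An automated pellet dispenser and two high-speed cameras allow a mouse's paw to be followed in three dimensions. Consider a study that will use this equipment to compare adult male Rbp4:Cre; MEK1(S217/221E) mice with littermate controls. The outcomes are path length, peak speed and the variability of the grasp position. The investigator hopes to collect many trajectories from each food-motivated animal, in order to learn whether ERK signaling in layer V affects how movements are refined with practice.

It is tempting to obtain more trajectories by keeping the mice on continuous mild restriction. With this genotype, that choice may cost animals. Informal experience indicates that the mutants can fall ill and die on such a diet, and it is unknown whether staying above about 90% of initial weight prevents this. Rbp4:Cre is active in the liver as well as layer V, and the mutants have enlarged livers, though no causal link to the deaths has been demonstrated. Automating the measurement changes none of this.

Build the recording schedule around a fast of only 2-4 hours, followed by a single 5-minute reaching session each day. Mutants and controls both learn to reach over five days under these conditions.

Before recording, follow the weight, condition and survival of freely fed animals of both genotypes at the intended age, and write down humane endpoints. Calibrate the cameras and load the dispenser before removing any food, so that equipment trouble cannot prolong a fast. Start healthy mice at 2 hours, staggering food removal so that the last animal filmed has waited no longer than the first. Restore food after each session.

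Give controls, and any other line in the comparison, exactly the same schedule, since hunger can itself alter the vigor of movement. Each day, confirm that weight is steady, condition is good and enough reaches have been captured to analyze. If healthy mice reach too seldom, lengthen the fast for all groups, staying within 4 hours.

Is the brief fast certain to keep the mutants alive? No. It supports learning, but better survival has never been established, and the animals might have a disease that advances however they are fed. It comes first because it costs so little.

Keep the schedule if the mice stay well and reach readily. If mutants sicken, with or without fasting, end their food removal and redesign the study around brain-restricted activation.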